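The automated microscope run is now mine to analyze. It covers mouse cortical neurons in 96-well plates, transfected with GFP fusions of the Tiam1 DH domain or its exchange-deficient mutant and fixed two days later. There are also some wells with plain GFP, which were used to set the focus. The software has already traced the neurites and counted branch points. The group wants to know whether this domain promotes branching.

Ordinarily I would score wild type against the mutant, but that cancels anything both proteins do. What else binds this domain? Non-muscle myosin II does, and it keeps Dbl-family GEFs suppressed. Competing for a substrate should lower signaling, whereas competing for this inhibitor should raise it. Either fragment might thus liberate resident GEFs and add branches.

Those focus wells are my real baseline, provided they were treated identically. Within each plate, I'll divide mean branches per neuron for each fragment by the plain GFP mean, comparing cells of similar brightness. Equal gains would suggest that the fragment's catalysis is unnecessary.

Shape alone won't establish the mechanism, and experience elsewhere is inconsistent, so I'll request parallel lysates. I want endogenous Tiam1 precipitated through a non-DH epitope, to see whether myosin IIB per recovered Tiam1 drops. I also want active/total ratios for Cdc42 and Rac1. Dead βPIX DH can boost Cdc42-GTP, but I can't assume that for Tiam1. Until then, the mutant gets analyzed as a treatment in its own right.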